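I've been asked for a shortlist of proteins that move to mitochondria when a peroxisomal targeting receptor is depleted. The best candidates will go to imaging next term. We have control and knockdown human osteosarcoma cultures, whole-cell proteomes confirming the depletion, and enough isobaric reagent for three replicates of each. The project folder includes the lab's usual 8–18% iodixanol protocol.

I can only detect a move if its origin and destination have different profiles. That gradient may put both organelles at similar densities, making real relocation look like noise.

My instinct says pelleting is too dirty, but I only need reproducibly different distributions. Sedimentation rate goes as diameter² × (particle density − medium density). Mitochondria span roughly 0.4–2.5 µm and peroxisomes 0.4–0.8 µm, and doubling diameter quadruples the rate. That is probably why closely spaced spins can resolve them better, though the explanation is untested.

I shouldn't assume it transfers. The advantage rests on a single human line, and iodixanol behaves differently in different hands. With mouse liver, pelleting and then a denser gradient works well, leaving peroxisomes on the dense side. I'll first blot pilot fractions from both schemes for PMP70 and citrate synthase.

If the spins look good, this is my procedure.

1. I'll use the ball-bearing homogeniser with isotonic, detergent-free sucrose, then remove unbroken cells at 200 × g. This question needs no chromatin preparation.
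2. I'll take nine pellets at increasing force, the last near 120,000 × g, and save the supernatant as fraction ten.
3. I'll give each replicate its own multiplex and divide each protein's values by their sum.
4. I'll inspect later principal components before deciding that anything overlaps.
5. Using full profiles, I'll divide the mean Euclidean distance between two marker sets by each set's mean internal distance. Values near one flag trouble, most likely for peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. I'll also check endosomes, which can track peroxisomes.
6. I'll merge unresolved classes, classify, and examine cross-validated marker F1 scores in both conditions. Perhaps only a little over a third of proteins will get confident single locations.

Then I'll shortlist proteins that shift consistently from peroxisomal towards mitochondrial markers. The imaging needs a lysosomal stain too, since that destination could look similar.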